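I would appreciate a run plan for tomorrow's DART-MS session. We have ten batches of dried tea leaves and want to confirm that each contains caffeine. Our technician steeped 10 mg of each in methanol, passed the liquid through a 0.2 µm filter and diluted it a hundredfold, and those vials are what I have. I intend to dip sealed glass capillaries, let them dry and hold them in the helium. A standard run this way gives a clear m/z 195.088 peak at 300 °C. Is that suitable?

Spectra like yours arise when heated gas desorbs compounds from a surface and the vapour is ionised on its way to the inlet. The same gas can carry off anything loose. That matters with bare powders, tablets and even whole dried leaves, which can scorch, shed and contaminate later runs. Such samples benefit from being clamped inside a folded filter-paper cone.

Your leaf solids were removed by filtration, however. A dilute extract dried on glass leaves only a trace film, with no fragments or droplets to blow away. Paper would have nothing to catch and could cost you signal. Use the capillaries as you intended.

1. Prepare a procedural blank by taking methanol through the same steeping vessel type, filtration and dilution, without tea.
2. Check the mass calibration. Keep positive mode, 300 °C and the flow, grid voltage and spacing that worked for your standard.
3. Wearing gloves, record the room background, a clean capillary and the procedural blank. Caffeine is easily transferred from the hands of anyone who has been drinking coffee.
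4. Dip the sealed end of a fresh capillary to a fixed depth in the first extract, and let the methanol evaporate completely.
5. Place the coated end in the stream, using the same position and exposure as for the standard. Withdraw it and let the signal return to baseline.
6. Measure each batch three times with fresh capillaries, running a solvent blank between batches. If caffeine persists, wait for it to clear and dilute any very strong extract further.
7. Finish with the standard to confirm that the response has held.

Call a batch positive when all replicates show the ion within your mass tolerance, above a signal-to-noise ratio of 3 and clearly above the blanks. This is a presumptive identification. If you later need firm confirmation or caffeine contents, take the extracts to LC-MS/MS.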